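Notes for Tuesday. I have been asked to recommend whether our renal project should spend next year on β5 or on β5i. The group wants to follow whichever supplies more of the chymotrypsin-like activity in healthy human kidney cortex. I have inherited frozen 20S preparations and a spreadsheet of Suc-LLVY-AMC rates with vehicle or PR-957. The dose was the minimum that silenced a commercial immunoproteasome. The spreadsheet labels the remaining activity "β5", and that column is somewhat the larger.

My recommendation rests on that column label, so I need to know what actually survived. Kidney can contain β1–β2–β5i particles, and these take more PR-957 to block than the other β5i subtypes. If they supplied 30% of activity and were half inhibited, I would be moving 15 points from β5i to β5. That could reverse our choice.

I need purified β1–β2–β5i, with β5 replacement confirmed by immunoblot. I will titrate it beside standard proteasome, double intermediate, immunoproteasome and our samples, from 10 nM to 10 µM, matching enzyme concentration and pre-incubation. I want the dose that fully blocks it while sparing standard proteasome. Simply adding more could hit β5.

With I = 1 − treated rate/vehicle rate, I will calculate f = (I_sample − I_standard)/(I_reference − I_standard). Immunoproteasome gives my lower estimate and β1–β2–β5i my upper one. If they straddle one half, I cannot pick a winner.

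This approach has not been validated in tissue, so I will also immunodeplete β5i and see whether the resistant activity falls before I recommend anything.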